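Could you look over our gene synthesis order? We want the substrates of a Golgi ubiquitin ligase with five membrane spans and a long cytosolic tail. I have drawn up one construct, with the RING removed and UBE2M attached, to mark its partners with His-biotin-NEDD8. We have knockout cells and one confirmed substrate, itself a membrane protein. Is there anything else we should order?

Order two more RING-free fusions. One should carry the tail's smallest domain that might bind substrates or ubiquitin chains, and the other should extend through the next binding region. Count domains annotated only as binding ubiquitination machinery, since these can suffice.

Your present design could be expressed and still be nearly inactive. A soluble piece, meanwhile, may label your membrane substrate without any anchor. This is known for AMFR, but may not hold for your ligase, so compare all three.

Introduce each with tagged NEDD8 into your knockout line, with unfused ligase as the reference. Check expression, overall NEDD8 conjugation and modification of your confirmed substrate. Choose on the last two, and require both.

Take two successful constructs, if you have them, through nickel and streptavidin purification to mass spectrometry. Add free UBE2M and a binding-defective fragment to assess background, and look for known partners. Confirm new hits by binding and ubiquitination assays with the complete ligase, remembering that tail fragments may miss proteins recognized by the helices.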